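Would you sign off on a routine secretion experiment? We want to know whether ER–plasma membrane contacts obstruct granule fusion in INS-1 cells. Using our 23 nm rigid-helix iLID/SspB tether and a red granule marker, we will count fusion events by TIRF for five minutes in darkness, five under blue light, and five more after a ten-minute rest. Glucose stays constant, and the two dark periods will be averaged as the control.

One of your controls is defined by the stimulus being off, while the thing that matters is whether a structure built from many long links has come apart. Those can be well separated in time. Links with more reach probably engage in greater numbers over more surface, and their collective hold can outlast the signal that established it.

Your last counting period is thus likely to contain induced contacts. If they obstruct fusion, averaging that period into the control will lower the control rate and understate the effect. A failure to rebound might also be put down to light damage.

I would change the plan before running it. Even without a spacer, recovery after dim light has a half-time near six minutes, so ten minutes leaves roughly a third of the induced area. Adding rigid length does not loosen the hold, as a local-concentration argument would imply. It makes contacts form faster, expand further, dissolve more slowly and stop at a higher level.

First measure your tether's recovery using non-activating light, segmenting the plasma membrane partner and fitting contact area with a free plateau. Set the rest from that curve, and accept the last period as a control only if area is back at baseline. Otherwise, use the first dark period together with time-matched, unilluminated dishes.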